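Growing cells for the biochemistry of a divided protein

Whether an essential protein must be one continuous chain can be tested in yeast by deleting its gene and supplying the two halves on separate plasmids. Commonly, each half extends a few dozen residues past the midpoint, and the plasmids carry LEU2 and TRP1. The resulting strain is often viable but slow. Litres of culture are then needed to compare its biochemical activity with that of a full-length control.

The important feature is that both plasmids encode the middle of the protein. Recombination there can restore the whole gene, freeing a cell from its second plasmid. Rich medium is therefore unsafe even though the gene is essential. Restored cells grow faster, can become detectable overnight, and mask the defect under study.

Select for both markers on every plate and in every culture, above all the final expansion, where rich medium is most tempting. Use 0.67% yeast nitrogen base, 2% glucose and supplements without leucine or tryptophan, at 30°C. Treat a control carrying both markers identically. Allow each stage the measured doubling time multiplied by log2(target OD/starting OD), harvest during logarithmic growth, and increase the volume if yield is short. Trimming away the shared region is no sure remedy, because the halves may need it for stability.

Rapid reversion is sparsely documented, and recombination is its probable rather than proven cause. Selection may also spare recombinants that retain both markers. Immunoblot each preparation for both halves alongside the control, discarding any with full-length protein.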